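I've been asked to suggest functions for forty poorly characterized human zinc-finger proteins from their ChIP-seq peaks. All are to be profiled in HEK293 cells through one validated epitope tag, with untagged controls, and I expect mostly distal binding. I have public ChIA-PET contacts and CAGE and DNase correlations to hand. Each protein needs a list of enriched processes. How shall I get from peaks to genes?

Antibody cross-reaction would be the obvious fear in this family, but the validated tag removes it.

I'm tempted to accept only assignments that someone has corroborated. Yet when corroboration exists for just a fraction of true relationships, insisting on it starves an aggregate test of data. My link files are that kind of resource. A protein binding mostly at unlinked enhancers would come back with an empty list, and I'd mark it as having no discernible function.

So unlinked peaks must stay in and go to the nearest gene, since without that the links won't outperform simple proximity. I'll assign peaks within 5 kb of a start site first. For distal enhancers I'll take the union of the three link sources, keeping the original boundaries, because extension to 1 kb is known to hurt more often than help. Everything left gets its nearest start site, and I'll verify that the map spans the genome before running Poly-Enrich.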